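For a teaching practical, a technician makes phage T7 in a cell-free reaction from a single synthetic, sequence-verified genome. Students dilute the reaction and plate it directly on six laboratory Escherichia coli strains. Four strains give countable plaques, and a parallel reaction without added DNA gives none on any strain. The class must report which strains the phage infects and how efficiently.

**1. When can a plaque table overstate one phage's host range?**

It can do so when the stock holds a second phage, because the table then includes the hosts of both. An environmental isolate can retain a companion through three rounds of plaque purification, and a propagation host may release a prophage. Such stocks need genome assembly and electron microscopy before their behavior is credited to one phage.

**2. Does that concern apply to this preparation?**

It does not. These particles were made from one verified genome and plated directly. No environmental sample or propagation culture could have supplied a companion, and the blank reaction shows that the reagents and lawns yield no plaques by themselves. The students can attribute the plaques to T7 without further workup.

**3. How should the class report its results?**

For each strain, calculate titer = plaque count / (volume plated in mL × dilution), writing the dilution as a fraction. Divide by the titer on a chosen reference strain to obtain the efficiency of plating. Report that T7 forms plaques on four strains, give their efficiencies, and list the other two as below the detection limit.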